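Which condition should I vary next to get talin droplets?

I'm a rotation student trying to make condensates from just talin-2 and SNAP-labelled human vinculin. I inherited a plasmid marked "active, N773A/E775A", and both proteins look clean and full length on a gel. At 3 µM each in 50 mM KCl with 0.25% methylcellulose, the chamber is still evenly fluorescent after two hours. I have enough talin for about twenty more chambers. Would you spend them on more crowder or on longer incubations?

Best answer: Even fluorescence like yours arises when healthy proteins stay folded shut and never build a network. Talin-2 is autoinhibited, and in your mixture only vinculin can engage it. Vinculin is itself latched by two head–tail contacts. Your plasmid loosens one, which can earn the label "active" in a binding assay, but the remaining latch prevents condensation. Save your talin until you have changed the vinculin.

First, introduce K944Q, R945Q and K1061Q into the tail while keeping N773A and E775A. This is the step that matters most. Bacterial expression with a C-terminal SNAP–His tag is fine. Resist switching to the D1 fragment, which binds talin without making droplets, probably because it cannot bridge talin dimers.

Second, check that your talin-2 includes its dimerisation domain. The E1772A variant boosts condensation if you want more later, though it will not condense by itself.

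Third, combine the protein stocks before diluting them. The final buffer is 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus an oxygen scavenger. Storage buffer adds salt, so include it in your arithmetic.

Fourth, spend six chambers on 1 to 6 µM of each protein. That range is only a starting guess. Leave them for an hour at room temperature and choose a concentration from total droplet volume.

Finally, watch for spheres that merge, and bleach some to check recovery, always at the same age because older droplets recover more slowly. Use spare chambers for wild-type vinculin and the fivefold mutant plus A50I, which should both stay clear, and for dimerisation-deficient talin, which should condense very poorly.

This advice applies to low-salt, crowded mixtures like yours. Other buffers or cells may behave differently.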